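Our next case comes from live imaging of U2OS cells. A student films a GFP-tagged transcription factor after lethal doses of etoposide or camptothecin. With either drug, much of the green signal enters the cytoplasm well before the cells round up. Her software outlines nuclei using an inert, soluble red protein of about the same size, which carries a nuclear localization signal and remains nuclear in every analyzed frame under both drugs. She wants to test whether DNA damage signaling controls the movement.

When should cytoplasmic signal in a dying cell make us hesitate? The trouble arises when a treatment may be letting nuclear proteins out indiscriminately, so that a general loss passes for regulation of the one we happen to watch.

Now look at how she finds her nuclei. That red protein is soluble, similar in size, and retained in the very same cells under each drug. Unlike a histone, it has nothing anchoring it if the nucleus becomes leaky. General leakage therefore does not explain these frames, and she can proceed with the pathway experiment she intended.

She subtracts background and plots integrated cytoplasmic green signal as a fraction of the cytoplasmic plus nuclear total, alongside untreated replicates. Each drug already acts alone, so there is no cocktail to take apart. Both damage DNA, making ATM and ATR sensible candidates. She inhibits each kinase, checks any effect by knockdown, and confirms that the endogenous factor moves too. Those experiments will tell her whether damage signaling drives the relocation.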